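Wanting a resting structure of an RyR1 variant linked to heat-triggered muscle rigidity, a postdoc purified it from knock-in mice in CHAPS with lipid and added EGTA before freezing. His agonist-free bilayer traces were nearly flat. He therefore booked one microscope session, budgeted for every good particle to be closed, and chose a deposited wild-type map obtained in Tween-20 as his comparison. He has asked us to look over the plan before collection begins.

What stands out is a probably sensitized channel sitting in CHAPS, with its reference in another detergent. CHAPS preparations can behave like an activator even with lipid present and calcium removed. Wild type may withstand that push while a variant with a less stable closed state becomes predominantly open. Flat resting traces cannot exclude this, since both channels would give them.

He should first record variant and wild type under mild stimulation, using 2 mM ATP at 40 nM free calcium. If the variant is far more active, he should plan for closed particles to be scarce.

Next, he needs his own wild-type sample, made with the same detergent, buffer and grid support and processed the same way. The deposited map confounds genotype with preparation.

He should then classify a short pilot collection, calling each class open or closed from its inner helices and gate radius. The cytosolic shell can look intermediate above an open pore.

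The booking follows from N/(p × f), the particles needed divided by the product of usable particles per micrograph and the rarest wanted fraction. Supposing he needs 40,000 particles and gets 20 per image, an entirely closed sample takes 2,000 micrographs, whereas one that is a fifth closed takes 10,000. He should allow extra for poorer mutant resolution.

A usable closed class might never appear. In that case he can try adding calcium-free calmodulin to both samples, which may yield both states, though it need not shift the two proteins in the same direction.

Finally, he should compare structures within the same state and verify that open fractions rank as the stimulated recordings do. He should not quote them as physiological open probabilities. Detergent is the likely cause rather than a proven one, and some disease mutants stay closed, so his pilot must settle the budget.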